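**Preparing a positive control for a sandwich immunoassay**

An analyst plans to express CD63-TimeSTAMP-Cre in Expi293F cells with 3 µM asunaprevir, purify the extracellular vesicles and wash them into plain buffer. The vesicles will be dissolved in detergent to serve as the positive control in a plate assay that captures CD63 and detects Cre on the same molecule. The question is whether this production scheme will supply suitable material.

Asunaprevir spoils such preparations when soluble Cre is the goal, because the fusion stays almost wholly uncut after the drug is washed away, even through days of warming. This assay, however, gives a signal only when CD63 and Cre remain joined. Full-length fusion is the desired product, and blocking the linker supplies it. Omitting the inhibitor would turn part of the material into free Cre, which the plate would not capture. The analyst should keep 3 µM asunaprevir in the culture and purify the control as planned.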